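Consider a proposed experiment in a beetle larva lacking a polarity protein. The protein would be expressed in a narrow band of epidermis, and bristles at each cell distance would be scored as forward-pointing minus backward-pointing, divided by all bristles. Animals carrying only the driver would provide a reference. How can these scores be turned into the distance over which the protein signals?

Model each score as baseline B plus binding-dependent response S plus other transgene effects N, assuming additivity. Subtracting the reference leaves S + N, so a change need not mean signalling. Mutant fly larvae show weak distant shifts even without the binding partner, which warrants checking in beetles.

Partner-lacking animals, minus their own driver-only baseline, give N′. Assuming also that N′ approximates N, the difference (S + N) − N′ estimates S.

Therefore raise all four groups, and count only consecutive cells whose excess is clear across animals and follows the intervening cells' turn.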